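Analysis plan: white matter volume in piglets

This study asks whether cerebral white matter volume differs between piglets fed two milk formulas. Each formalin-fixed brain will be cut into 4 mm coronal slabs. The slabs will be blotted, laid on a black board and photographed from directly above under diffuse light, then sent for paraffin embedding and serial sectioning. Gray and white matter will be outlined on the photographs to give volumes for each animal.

The photographs are taken before the tissue meets any wax. Each shows a thick, fixed slab whose cut surface has its natural gray/white contrast, with no translucent embedding material through which deeper anatomy could be seen.

Special lighting becomes necessary when the pictures are of paraffin block faces. There, buried tissue contaminates a direct view, and polarized imaging at exactly Brewster's angle leaves mostly knife marks, so the lamp is moved a few degrees off to recover contrast. Embedding our slabs afterward has no bearing on images already collected.

We will therefore use ordinary overhead photography. Exposure, white balance and lamp positions will be held constant, and a ruler will sit level with the cut surface. The first cut will be placed at random within the first 4 mm, and the rostral face of every slab will be recorded. An observer blinded to diet will outline the white matter. Volume will be the summed area multiplied by slab thickness, and diets will be compared with the animal as the unit of analysis.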